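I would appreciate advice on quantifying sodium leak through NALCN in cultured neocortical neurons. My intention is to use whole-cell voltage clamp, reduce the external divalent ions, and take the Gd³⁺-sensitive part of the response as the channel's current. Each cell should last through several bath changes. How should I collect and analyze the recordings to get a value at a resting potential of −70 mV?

In cultured mouse neocortical neurons, this response reverses near −60 mV, although NALCN reverses near 0 mV. It is therefore small at rest, which does not show that NALCN is small. An outward current that Gd³⁺ also blocks may be masking it, but neither component's identity is established. The behavior is known at room temperature with both divalents lowered, and cesium internals are an open case, so examine your own cells across voltages.

1. Include 1 µM TTX throughout. Otherwise, voltage-gated sodium channels supply about nine-tenths of the net response at −70 mV.
2. From −70 mV, give 50 ms steps between −100 and −50 mV, and average the last 5 ms of each.
3. Record in 1.1 mM each of Ca²⁺ and Mg²⁺, then 0.2 mM each. Repeat both in 10 µM Gd³⁺.
4. Calculate D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)].
5. If D is linear and heads to zero near 0 mV, use D(−70). Reversal well below zero or time-dependent outward current means it is mixed. In that case, start from −100 mV, where contamination appears minimal, and scale by driving force to get 0.7 × D(−100).
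6. Check that D divided by driving force plateaus at the most negative steps, and that inward current doesn't decay during them. Passing doesn't prove constant conductance up to rest.
7. Watch seal stability and confirm NALCN by knockout or knockdown. Leak through weak seals also grows in low calcium and is blocked by Gd³⁺.

The scaled value is not an upper bound. Other inward currents would inflate it. Conversely, if neuronal NALCN loses conductance with hyperpolarization as it does in HEK293 cells without divalents, which isn't established, the value could be nearly threefold too low.

For a mixed response, report the net resting current beside the estimate. If either check in step 6 fails, report the estimate as unresolved.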